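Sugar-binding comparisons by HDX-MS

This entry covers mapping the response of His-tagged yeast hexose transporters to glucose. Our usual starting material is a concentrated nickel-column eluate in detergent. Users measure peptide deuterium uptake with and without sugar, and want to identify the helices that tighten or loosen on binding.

Remove imidazole before comparing states, because equal carryover may alter only one of them and so fail to cancel.

1. Dialyze into assay buffer with unchanged detergent and lipids, then check binding to confirm that the protein survived.
2. To justify dilution instead, test both states with and without imidazole at carryover levels and matched pH. Evidence from other proteins is thin, and testing one state can miss the effect.
3. Assign to glucose only the uptake differences that persist without imidazole, since the rest may depend on the additive.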